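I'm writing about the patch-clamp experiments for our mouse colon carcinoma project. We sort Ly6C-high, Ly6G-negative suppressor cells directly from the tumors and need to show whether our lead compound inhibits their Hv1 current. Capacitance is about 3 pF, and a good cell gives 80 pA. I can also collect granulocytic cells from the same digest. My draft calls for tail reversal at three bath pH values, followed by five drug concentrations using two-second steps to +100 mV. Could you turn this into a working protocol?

The biggest change is to remove reversal as a condition for accepting monocytic cells. At this amplitude, residual leak contaminates the tails and draws apparent reversal toward zero, so authentic Hv1 recordings would fail. Avoid a minimum current at moderate voltages for the same practical reason. Repeated long steps also appear poorly tolerated, so use ramps.

1. Prepare strongly buffered solutions with impermeant ions, at pH 6.2 for the pipette and 7.4 for the bath.
2. Set the holding potential to −80 mV. Every 10–15 seconds, ramp from −60 to +150 mV across two seconds.
3. Correct sweeps individually. Fit I = aV + b from −60 to −30 mV, confirm that this segment is linear and below threshold, and subtract the line throughout. This is essential because a 2 GΩ seal contributes about 70 pA at +145 mV, nearly your whole signal.
4. Take the mean corrected current near +145 mV from two or three stable sweeps.
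5. Step the bath through pH 6.4, 6.2 and 5.7 before restoring 7.4. Look for reversible loss of current, with threshold starting near −15 mV and rising about 40 mV per unit. Save step families for quantifying thresholds.
6. Accept cells with that pH response, stable baseline and leak, and current clearly larger than subtraction error.
7. Apply just one or two drug concentrations per cell. Report I(drug)/I(baseline) at plateau against time-matched vehicle.
8. Add 200 µM ClGBI last, since washout can take over 30 sweeps. Expect roughly 75% inhibition, which supports identity together with the pH response.

Use your granulocytic cells to measure reversal and to check whether the compound alters internal pH, treating both as indirect evidence. Because ramps are not at steady state, slowed or shifted gating may look like block.

The expected values come from a single tumor model, and step intolerance has not been quantified. Derive numerical acceptance limits from your pilot noise and drift, and use steps and tails in any cells that support them.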